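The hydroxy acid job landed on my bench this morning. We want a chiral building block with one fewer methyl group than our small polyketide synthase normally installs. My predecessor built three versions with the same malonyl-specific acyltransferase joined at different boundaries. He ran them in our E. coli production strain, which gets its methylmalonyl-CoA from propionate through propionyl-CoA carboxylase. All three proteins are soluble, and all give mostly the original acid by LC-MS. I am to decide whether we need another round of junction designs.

Three different junctions giving the same answer makes me wonder about what they share, including the host. We push methylmalonyl-CoA up with propionate and do nothing for malonyl-CoA, which fatty acid synthesis consumes and which runs low once growth stops. The desmethyl-to-methyl ratio is roughly module selectivity times the ratio of those pools. All three designs could be fine and simply starved, so I will mark them undetermined and fix the supply first.

Pouring in malonate will not be enough, because the cells must import and activate it. I will integrate matC and matB from Rhizobium trifolii at a neutral locus behind lacUV5. I am avoiding the importers MadLM and MdcF, which can be toxic on induction. I will also keep bioH and biotin, since native malonyl-CoA does no harm and our carboxylase needs the cofactor.

Each construct gets four conditions, namely the old and new hosts with and without malonate. I will grow them in rich defined medium, chill to 18 °C when the OD600 reaches 0.6, and induce with 0.1 mM IPTG. Everything receives 20 mM propionate for the unaltered modules, and the malonate flasks receive 20 mM of the neutralized sodium salt. Harvest is six days later.

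My table will show host, feed, both titres and their molar ratio. A better ratio could just mean less original acid, so I need to see more target acid, dependent on both matBC and malonate. Then I will vary the malonate dose with propionate held constant, weighing titre against slower growth.

A swing beyond a hundredfold is possible, but the evidence is narrow and yields may remain modest. If little changes, I will check the malonyl-CoA pool with a parallel RppA culture, reading flaviolin at 340 and 520 nm. New junctions will be worth ordering if that pool has risen and the original acid still dominates.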